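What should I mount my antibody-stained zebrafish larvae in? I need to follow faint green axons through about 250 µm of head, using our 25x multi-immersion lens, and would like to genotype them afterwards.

I would use 80% glycerol buffered with 20 mM Tris at about pH 8. It usually clears a larval head well enough for 250 µm, preserves green fluorescence and washes out easily for genotyping. Adding 0.5% n-propyl gallate helps faint axons survive a long stack.

Take the larvae through 25%, 50% and 80% glycerol, allowing at least 30 minutes per step to limit shrinkage, and leave them in the last overnight at 4°C in the dark. Mount each separately, with the side of interest against a number 1.5 coverslip, using tape or stacked coverslips as spacers. Dabs of vacuum grease let you nudge the coverslip to roll the head into position.

Use glycerol immersion with the collar at the glycerol mark, then fine-tune on a deep axon. Check the working distance first, as some 25x lenses reach only about 0.2 mm. Start with 1 µm steps, open the pinhole to around 1.5 Airy units and increase laser power with depth. A dorsal approach usually avoids shadows from the eyes, whose pigment glycerol will not remove.

Afterwards, rinse each larva well in PBS in a numbered tube. Digest in 30 to 50 µl of lysis buffer with about 0.5 mg/ml proteinase K overnight at 55°C, then inactivate at 95°C for ten minutes. Aim for an amplicon under 200 to 300 bp, because fixation makes longer products unreliable. Try the PCR on a spare stained larva first. You can also cut off the tails before mounting, which lets you genotype early and image only the larvae you need.

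If the deepest axons still blur, try OPTIClear (20% N-methylglucamine, 25% 2,2'-thiodiethanol and 32% iohexol, all w/v, adjusted to pH 7 to 8 with HCl). Its refractive index near 1.47 needs only a small collar adjustment, and it also rinses out. Iohexol dims Alexa Fluor 488 and FITC, so RIMS, which contains much more, is a poorer choice for faint axons. Some dimming remains, so check brightness, depth and the PCR on a spare larva. Low-melting-point agarose at 1% with water immersion makes orientation easier, but is better kept for superficial axons.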